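An enzymologist would naturally assume that removing one of three attachments for an iron-sulfur cluster kills the enzyme. Yet much of the activity can remain once the cluster is chemically rebuilt, probably because plentiful iron and sulfur fill the damaged site.

Likewise, mouse tissue extracts are heated and given an inhibitor so that only an introduced phosphatase registers. In kidney, an unidentified native enzyme carries on and mimics the reporter. The chemistry differs, but both cases involve an assumed zero.

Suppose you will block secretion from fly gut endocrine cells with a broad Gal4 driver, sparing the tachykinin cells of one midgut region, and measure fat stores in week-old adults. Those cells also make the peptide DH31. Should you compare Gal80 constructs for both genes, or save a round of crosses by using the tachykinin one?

The shortcut takes a disabling step on trust, although such steps often leave a working remainder. Here Gal80 stands where the mutation or heating stood. Any Gal4 escaping it could reduce secretion from the spared cells, and their effect on fat would be assigned to their neighbours.

Compare the constructs. Leakage in this gut experiment is only a possibility, but the defining marker's promoter doesn't always protect best. In the neurons that start ecdysis, CCAP-Gal80 suppresses MIP-Gal4 incompletely, while lines from the co-expressed Burs and Pburs genes do better.

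1. Combine each candidate with your actual driver and UAS-mCD8-GFP.
2. Stain week-old guts for GFP and tachykinin.
3. Record which cells each candidate misses or additionally protects.
4. Choose one that leaves the spared cells GFP-negative and the targets GFP-positive.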